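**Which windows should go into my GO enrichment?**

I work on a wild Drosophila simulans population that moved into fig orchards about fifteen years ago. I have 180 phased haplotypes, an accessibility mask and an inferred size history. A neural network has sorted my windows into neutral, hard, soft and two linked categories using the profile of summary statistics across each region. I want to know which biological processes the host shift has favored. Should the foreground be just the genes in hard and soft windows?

**Best answer**

Rebuild the classifier to include unfinished sweeps before you define any foreground. After such a recent shift, some favored alleles probably have not fixed, and the usual five categories assume they have.

You might hope that an unfinished hard sweep would land in the soft category, since it retains diversity. That is rare. Most land in a linked category even when the selected site is dead center, probably because one common haplotype among varied others resembles the flank of a finished sweep. Your foreground would lose those genes, while admitting every linked window would flood it with bystanders.

1. Keep your five classes and add partial hard, partial soft and a linked counterpart of each. This is the change that matters most. Start with about 2,000 simulations per class under your size history.
2. Divide regions into 11 subwindows. Put selection in the middle one, or in a random flanking one for linked classes.
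3. Draw partial sweeps' final frequencies uniformly from 0.20 to 0.99, and soft sweeps' starting frequencies up to 0.20.
4. Impose your mask and estimated mispolarization rate on the simulations.
5. Compute diversity, frequency-spectrum and linkage statistics, plus summaries of iHS and SAFE, which your phasing allows. On its own, iHS localizes poorly.
6. Normalize each statistic across subwindows, put related statistics in adjacent rows, and train a convolutional network.
7. Compare old and new models using held-out confusion matrices that separate every sweep type and position. Reports from different groups disagree, so this check should decide for your flies.

Expect to recover most partial hard sweeps, but perhaps only half of partial soft ones, with little change for the original classes. Use all four central classes as your foreground. Some calls will be a window off, and introgression or balancing selection can also produce partial calls, so inspect the loci behind any enriched term.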